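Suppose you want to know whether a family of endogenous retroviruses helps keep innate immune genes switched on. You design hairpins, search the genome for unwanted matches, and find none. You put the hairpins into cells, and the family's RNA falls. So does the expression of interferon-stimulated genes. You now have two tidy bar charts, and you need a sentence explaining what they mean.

That sentence needs a third chart. Families your hairpins cannot bind may have fallen too, perhaps because their promoters depend on the interferon or NF-κB signaling you just reduced. This explanation is tentative, so measure what happened. Run specific qPCR assays for about five other expressed families, however distant, and calculate 2^(−ΔΔCt) against reference genes and non-targeting cells. If they drop, assign the phenotype to reduced expression of several families. If their confidence intervals exclude a meaningful drop, claim specificity within that panel.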